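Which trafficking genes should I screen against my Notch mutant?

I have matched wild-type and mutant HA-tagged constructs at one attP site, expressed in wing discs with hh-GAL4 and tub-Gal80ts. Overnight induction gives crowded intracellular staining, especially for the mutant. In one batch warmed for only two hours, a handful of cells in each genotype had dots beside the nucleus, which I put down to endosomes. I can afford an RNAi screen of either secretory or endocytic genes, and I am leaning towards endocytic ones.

Two hours without Gal80ts repression can be enough to make Notch visible in isolated cells, and at that age it is still in the endoplasmic reticulum (ER). Your dots are therefore no reason to choose endocytic genes. They do give you a way to find where the mutant departs from the normal route, which the mixture of old and new protein in overnight samples obscures.

1. Grow both genotypes at 18 °C and give them two hours at 29 °C side by side.
2. Fix a portion straight away. Put the rest at 18 °C and fix portions one, two and four hours later.
3. Hunt for individual posterior cells at high magnification, recording their entire height. Use anterior cells to define background. Reduce the warm period if positives run together, and increase it if there are none.
4. Stain the first sample for Calnexin. This is the key check, since perinuclear ER puncta look much like endosomes.
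5. Verify the wild-type progression. At one hour, expect Golgin84-positive Golgi apical to the nucleus. At two, expect the whole apical membrane to be labelled. At four, look also for Rab5 or Rab7 endosomes and, with an intracellular tag, nuclear signal. Do not require a subapical honeycomb, which takes a much longer induction.
6. Find the first stage at which the mutant clearly differs.

If the mutant stays in the ER or Golgi after the wild type has reached the surface, favour the secretory screen. If it arrives normally and diverges afterwards, the endocytic screen is better justified. To examine removal from the membrane, induce for about 14 hours and chase for about 28 hours at 18 °C.

The timings come from limited qualitative work, so rely on your own wild-type series. This assay can expose a gross block, but matching images would not exclude a modest change in rate.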